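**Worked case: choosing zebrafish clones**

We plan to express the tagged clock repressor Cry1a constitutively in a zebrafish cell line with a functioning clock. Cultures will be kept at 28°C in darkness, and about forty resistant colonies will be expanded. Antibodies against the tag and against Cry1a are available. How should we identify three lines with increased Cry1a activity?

Forty colonies invite a quick numerical cutoff before any functional work. Such cutoffs encode a picture of the typical success, so their mistakes fall on successes of another kind. A minimum length for DNA carried along by mobile elements, for example, erases the real transfers that happen to be very short.

The natural cutoff here is more Cry1a than the parent has, and the cases at risk are clones where the repressor curbs its own accumulation. Human CRY1 lines can repress targets more strongly while holding less total protein than parental cells, probably through loss of native CRY1 and protective PER proteins. That evidence is limited, and fish cells need their own check.

Set no requirement for increased total protein, even for triage. Take forward every clone with a full-length tagged band. Measure a direct target, such as per1b mRNA, against empty-vector cells at matched times across a day. Choose three independent clones with repression beyond control variation. Comparing their total Cry1a with parental should then show whether a protein cutoff would have lost them.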